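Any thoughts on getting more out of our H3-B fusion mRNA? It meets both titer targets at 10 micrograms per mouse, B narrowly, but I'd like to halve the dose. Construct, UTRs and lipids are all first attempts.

Halving the dose is realistic with this much unoptimized, and I'd start by reversing the fusion to B-H3, with B directly after the signal peptide. B is your limiting antigen, and in foldon-linked fusions it can give lower titers behind another domain, while H3 generally works well behind B. A longer linker is unlikely to substitute for reordering. The gain for your strain and scaffold is uncertain, so compare both orders directly.

While that is being made, check the RNA. If you aren't already using N1-methylpseudouridine, Cap 1, a poly(A) tail of about 100 to 120 bases and a dsRNA removal step such as cellulose purification, those may be your cheapest gains.

Next is the lipid nanoparticle, since better delivery should lift both antigens. Compare your formulation with SM-102 and ALC-0315 versions using one RNA batch. A standard starting point is ionizable lipid, DSPC, cholesterol and PEG lipid at 50:10:38.5:1.5 molar, with an N/P ratio near 6. Aim for particles around 70 to 100 nm, polydispersity below 0.2 and encapsulation above 85%. Choose between them in mice, because cultured cells predict lipid performance poorly.

Meanwhile, screen two or three UTR pairs, including a human globin benchmark, and a couple of codon optimizations in cells. Measure both HAs with conformation-sensitive antibodies at 24 and 48 hours, using a subsaturating RNA dose so improvements aren't hidden. Include B alone at equal molar input: if it gives much more folded B than the fusion, prioritize order, then linker, over UTRs.

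For the mouse study, run the current vaccine at 10 and 5 micrograms and the candidates, including B-H3 with nothing else changed, at 5 and 2.5, with eight to ten animals per group on your existing schedule. That 5 microgram control matters, because dose responses can be shallow and you may be closer than you think. Assay all sera together, confirm H3 still passes, and look for B to clear its target by about twofold, since a single dilution step is within ordinary titration noise. Then combine the best RNA and lipid and confirm with a fresh batch.

If B still falls short, try 4 micrograms of fusion plus 1 of B-only mRNA, or separate mRNAs weighted toward B. Either spends your spare H3 response where you need it.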